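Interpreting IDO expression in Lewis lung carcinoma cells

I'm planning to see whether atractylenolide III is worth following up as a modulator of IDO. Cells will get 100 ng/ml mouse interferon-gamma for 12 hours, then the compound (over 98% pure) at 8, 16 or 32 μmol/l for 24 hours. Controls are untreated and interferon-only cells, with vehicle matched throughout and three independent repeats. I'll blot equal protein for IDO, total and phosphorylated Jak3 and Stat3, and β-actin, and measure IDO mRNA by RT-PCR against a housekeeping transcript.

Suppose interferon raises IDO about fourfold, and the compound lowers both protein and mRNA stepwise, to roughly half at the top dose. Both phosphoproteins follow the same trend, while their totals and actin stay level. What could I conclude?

A fourfold induction followed by halving leaves IDO at about twice baseline, meaning that roughly two thirds of the induced increase has been removed. Agreement between protein and mRNA across doses, with vehicle matched, supports a real fall in expression.

General toxicity could also reduce an inducible transcript and its protein. However, equal protein loading and housekeeping normalization largely account for cell loss, while steady total Jak3, Stat3 and actin argue against a broad collapse in expression. Milder stress is not excluded, and a parallel viability measurement would address it, but nothing here suggests enough injury to explain a halving.

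The more relevant limit concerns mechanism. Interferon-gamma induces IDO mainly through Jak1, Jak2 and Stat1, although Stat3 can contribute. Lower Jak3 and Stat3 phosphorylation could therefore cause the IDO decrease or accompany an effect elsewhere in interferon signalling. That leaves the expression result intact but the target unidentified.

The supported conclusion is that atractylenolide III dose-dependently lowers interferon-induced IDO mRNA and protein in these cells, to about half at 32 μmol/l, alongside reduced Jak3 and Stat3 phosphorylation. It is worth following up. Kynurenine measurements would show whether IDO activity also falls, while phospho-Stat1 blots and Jak3 or Stat3 knockdown or rescue would test which pathway is responsible.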